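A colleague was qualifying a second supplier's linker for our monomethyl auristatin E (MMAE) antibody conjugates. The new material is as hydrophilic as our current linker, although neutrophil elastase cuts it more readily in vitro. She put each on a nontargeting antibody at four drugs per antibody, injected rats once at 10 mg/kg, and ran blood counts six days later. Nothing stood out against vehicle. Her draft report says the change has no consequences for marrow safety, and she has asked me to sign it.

Counts taken in the first week mostly seem to reflect nonspecific uptake, which rises with linker hydrophobicity. Two hydrophilic conjugates can therefore both look clean on day 6. Injury linked to protease cleavage appears to build over repeated doses, so her experiment could have missed the very difference that matters between these materials.

Before signing, I would ask for a longer study. Confirm comparable nonspecific plasma binding and antibody exposure. Give five or six rats per group vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29, then grade myeloid and erythroid cellularity in sternum and femur.

Qualification should rest on the late comparison between conjugates. Counts that start together and separate later, with matching histology, would argue against the new material. The evidence for this schedule is thin, and nobody knows whether fewer doses would do, so she should keep all four.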